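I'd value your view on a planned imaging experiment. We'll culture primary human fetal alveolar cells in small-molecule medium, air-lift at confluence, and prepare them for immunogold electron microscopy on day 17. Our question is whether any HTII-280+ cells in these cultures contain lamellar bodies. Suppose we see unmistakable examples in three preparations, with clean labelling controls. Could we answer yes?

Your schedule starts maturation before a late-growing population has finished expanding, which can reduce its final size. In these cultures, type II cells accumulate after confluence and do so better submerged. Anyone after good numbers should allow 7–14 days under medium, then 7–14 in air.

That shortfall can mislead only when a conclusion depends on abundance, or on failing to find something. You are asking whether any such cells exist, and supposing that you find them. You may well have fewer type II cells, but their scarcity cannot put lamellar bodies inside the ones you see. Keep your planned airlift, and with those images, answer yes.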